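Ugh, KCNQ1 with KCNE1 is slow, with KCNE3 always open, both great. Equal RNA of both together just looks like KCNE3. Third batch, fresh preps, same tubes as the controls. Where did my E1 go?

Your E1 is most likely still there, but outcompeted or masked by E3. Both use the same sites on KCNQ1, up to four per channel, and equal RNA needn't give equal protein or occupancy. Channels carrying both can also pass instantaneous current, so a mixed population can look very E3-like. Since the same tubes work in your controls, I wouldn't make more RNA.

First check for masking, which you can do on any coinjected oocytes you still have. Hold at −80 mV, step to +40 or +60 for 5 to 10 seconds, and allow about 30 seconds between sweeps. Scale the traces to the instantaneous current and overlay them on the E3 control. Extra slow growth or an altered tail suggests that E1 is contributing. Run water-injected cells too, because long depolarisations bring up slow endogenous currents.

For the next injection, keep KCNQ1 and E1 at your working amounts and dilute E3, giving E1:E3 ratios of 1:1, 3:1, 10:1 and 30:1, alongside both single-KCNE controls. Plot the instantaneous current as a fraction of the end-of-pulse current, recording all groups on the same day. If the slow component returns as E3 drops, competition is the likely answer and you have your working ratio.

The less likely cause is that the extra RNA reduces E1 translation. Include a group with E3 replaced by the same amount of an unrelated membrane protein's RNA. If that also weakens the slow phenotype, scale all the RNAs down. If things remain unclear, surface labelling of extracellularly tagged E1, with and without E3, will show whether it reaches the membrane.

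If you need both subunits in the same channel, intermediate kinetics won't prove it, as two separate populations can give those too. Tether E1 to a KCNQ1 dimer, which supplies two E1 per channel, and titrate free E3 into the remaining sites.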